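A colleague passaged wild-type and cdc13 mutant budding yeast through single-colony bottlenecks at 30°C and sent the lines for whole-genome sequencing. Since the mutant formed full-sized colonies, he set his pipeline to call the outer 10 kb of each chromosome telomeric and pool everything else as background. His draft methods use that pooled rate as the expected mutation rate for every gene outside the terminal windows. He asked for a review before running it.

The 10 kb boundary needs changing. Colony size reflects the majority of divisions, whereas sequencing also records occasional ones in which resection exposed 70 kb or more of easily mutated single-stranded DNA. Genes near 50 kb could mutate at about four times the normal rate, and pooling them with the vast interior would conceal this.

Bin mutations by distance to the nearest telomere, using 0–20, 20–40, 40–60, 60–90 and over 90 kb. In each bin, divide the count by callable bases and by generations summed across lines. Report mutant to wild-type ratios with 95% confidence intervals. Expect a decline toward one by about 90 kb, but inspect arms separately where counts allow, since this scale is known from only one allele and arm.

Sparse bins cannot establish that there is no effect. If intervals are wide, run fluctuation tests with a single CAN1 gene placed at several distances. Ddc1 foci and loss of the excess after REV3 deletion would support single-strand exposure.

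Describe the resulting boundary as the reach of resection in surviving lineages. It does not measure typical tract length.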